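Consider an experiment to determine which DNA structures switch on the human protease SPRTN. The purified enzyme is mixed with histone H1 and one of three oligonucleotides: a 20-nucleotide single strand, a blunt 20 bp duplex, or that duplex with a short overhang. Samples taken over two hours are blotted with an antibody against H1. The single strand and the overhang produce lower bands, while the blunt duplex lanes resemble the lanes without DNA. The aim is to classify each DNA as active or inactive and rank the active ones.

The blunt duplex cannot be classified from this blot. Short blunt duplexes do activate SPRTN, but mainly to clip about 2 kDa from the C-terminus of H1. The remainder keeps roughly 90% of its mass and most of its epitopes, so it can merge with the intact band. Fragments in the other lanes show only that deeper cuts are detectable.

The remedy is to put the label on the piece that leaves, and then to look for that piece.

1. Attach a single Cy5 to a cysteine at the extreme C-terminus of H1. Even a short clip now removes fluorescence from the full-length band. An internal or N-terminal dye would stay behind.
2. Remove free dye thoroughly, because it can obscure small peptides.
3. Combine 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide in 150 mM NaCl at pH 7.4 and 30°C. Sample from time zero to two hours.
4. Include no-DNA and no-enzyme controls. Use catalytically inactive SPRTN to check for contaminating proteases, and purify the duplexes to remove single strands.
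5. Run a Tris-Tricine gel, stopping with the front still on it. Scan whole lanes for fluorescence before staining.
6. Call a DNA activating if any product, including the smallest, accumulates above the controls. Confirm that products rise as full-length signal falls.
7. Divide full-length fluorescence by its time-zero value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant. Rank by initial rate, k(1 − P), and report fragment sizes and SPRTN autocleavage separately.

Expect the overhang to be fastest and the single strand to yield additional fragments above 5 kDa. The conclusions apply to the conditions tested. Evidence for blunt-duplex activation comes from DNA of about 20 bp in vitro, and circular duplex DNA is inactive at this salt concentration, so other lengths, topologies and buffers need their own tests.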